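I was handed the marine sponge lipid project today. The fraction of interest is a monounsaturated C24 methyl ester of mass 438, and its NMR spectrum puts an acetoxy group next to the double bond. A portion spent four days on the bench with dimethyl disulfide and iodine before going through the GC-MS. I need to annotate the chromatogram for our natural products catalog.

My instinct is to add 94, but an allylic acetate mostly swaps acetate for methylthio and stays unsaturated. I should therefore subtract 12 and search for 426. Even after four days, tris(methylthio) material at 520 should be only about a quarter. Sulfur can occupy either end of the allylic unit, so I'll look across the main peak for two isomers, each giving a fragment at 86 plus one flanking group's mass. I'll record that pair as locating three carbons, without claiming two parent lipids or an exact double bond position.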